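**Handout: late or never?**

A slow responder and a nonresponder give the same result until the slow one has had time to act. A cutoff based on typical subjects therefore undercounts the capable ones.

Consider rats learning to obtain nicotine from one of two levers. Some take plenty while pressing both, and fail the early learning criterion. They choose correctly later, when each dose demands more presses, possibly because carelessness has become costly.

Brain slices offer another case. After cutting, they take hours to develop the ability to weaken their synapses, and aged slices take longer, for uncertain reasons. Testing both ages equally early shows a deficit that later fades.

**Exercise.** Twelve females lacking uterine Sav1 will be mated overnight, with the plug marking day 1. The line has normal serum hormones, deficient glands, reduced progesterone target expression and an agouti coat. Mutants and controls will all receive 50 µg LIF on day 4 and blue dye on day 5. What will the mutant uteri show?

**Solution.** Like the late-learning rats and aged slices, the mutants face a test scheduled for a quicker group. Treating everyone on the same day does not mean that everyone is equally primed. Expect few or no sites, inviting the mistaken conclusion that LIF cannot help.

Receptivity in this line arrives roughly one day late, a figure that has to be measured afresh in other mutants. Inject at 09:00 on day 5 and expect attachment on day 6, using vehicle-treated mutants to count unaided implantation.

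Decidualization can remain weak. To ask whether longer priming repairs it, induce diapause in both genotypes by ovariectomy on the morning of day 4, followed by 2 mg progesterone daily from day 5. Give 25 ng estradiol with LIF on day 9, and expect decidual markers to reach control levels in collections on days 11 and 13.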